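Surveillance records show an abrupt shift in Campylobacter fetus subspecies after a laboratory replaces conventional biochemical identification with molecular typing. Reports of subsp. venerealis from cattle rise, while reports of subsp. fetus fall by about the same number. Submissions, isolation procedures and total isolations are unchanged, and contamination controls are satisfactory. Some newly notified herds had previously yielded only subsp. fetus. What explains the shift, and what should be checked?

The likeliest explanation is that the old method was calling some venerealis isolates fetus. An unchanged total with matching gains and losses suggests that the same organisms are receiving different names, but either method could be wrong.

1. The glycine cutoff may have been too low. Conventional identification rests on growth in 1% glycine, which varies with medium and inoculum, and venerealis can tolerate up to 1.1%. Biovar intermedius is especially easy to miss because it produces H2S, as fetus does. Check which concentration was used, then repeat both tests with standardized inocula and a glycine series, for example 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Require growth above 1.1% for presumptive fetus. This cutoff is not widely validated, so verify it on your medium with genetically typed fetus, venerealis and intermedius controls.

2. The molecular assay may be overcalling venerealis. Targets such as parA and ISCfe1 are on mobile elements and do not track subspecies perfectly, although exceptions are rare for ISCfe1. Check the target and its validation, and confirm with an independent marker and a species PCR such as nahE.

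3. Interpretation or reporting rules may have changed. Trace a few raw results through to notification, including how intermedius is coded.

The quickest check is to run both methods on the same archived and recent isolates, starting with the newly notified herds. If old fetus isolates now type as venerealis, reclassification is demonstrated. Resolve disagreements by whole genome sequencing and core genome phylogeny.

Meanwhile, mark the method change in the surveillance series. Review fertility records and bull movements before declaring new introductions or culling, since these herds could have either longstanding venereal infection or a false notification.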